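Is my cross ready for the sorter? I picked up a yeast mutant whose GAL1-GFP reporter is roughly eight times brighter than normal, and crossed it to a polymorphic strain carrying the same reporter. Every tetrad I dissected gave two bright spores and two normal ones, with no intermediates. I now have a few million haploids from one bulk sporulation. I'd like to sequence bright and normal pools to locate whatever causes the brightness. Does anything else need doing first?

Neighboring alleles usually pass through one meiosis together, so pooled sequencing reports their combined effect. When many loci push a trait in both directions, linked ones can cancel, and two extra rounds of unselected mating and sporulation can uncover more than extra sorting would. Labs report mixed success with that, so compare it with a plain cross if you ever map such a trait.

Your tetrads, however, split 2:2 into distinct classes. That is the signature of one major locus, and its effect is in full view. Go ahead with the cells you have.

Gate on size-corrected GFP, collect the two classes, and sequence both. At each variant, calculate G = 2Σ O ln(O/E), using observed allele counts and those expected if the pools were alike. Attach the sign of the frequency difference and smooth along the chromosome. Expect one dominant peak, where the bright pool approaches fixation for the mutant parent's alleles.

Look within it for differences between your mutant and its progenitor, then confirm the candidate by allele replacement.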